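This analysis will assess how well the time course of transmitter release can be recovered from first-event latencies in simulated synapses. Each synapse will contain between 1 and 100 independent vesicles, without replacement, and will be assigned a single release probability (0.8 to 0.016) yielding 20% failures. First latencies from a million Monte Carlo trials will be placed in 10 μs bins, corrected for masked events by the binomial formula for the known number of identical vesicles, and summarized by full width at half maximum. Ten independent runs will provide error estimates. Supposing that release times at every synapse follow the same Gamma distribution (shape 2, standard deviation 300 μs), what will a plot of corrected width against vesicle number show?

Let G(t) be the cumulative release-time distribution and p the release probability of each of N vesicles. The probability that nothing has been released by time t is S(t) = [1 − pG(t)]^N. Early events mask later ones, so the raw first-latency histogram narrows as N rises. The binomial correction takes the Nth root of S(t), recovering pG(t) exactly, and differencing then gives the original time course.

Unequal release probabilities would make that inversion approximate, which could matter at a real synapse. Here, however, every vesicle within a synapse is assigned the same probability and time course, and N is known. The simulation satisfies the formula's assumptions by construction, so heterogeneity contributes no bias.

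The correction could also amplify sampling noise at late times, when few trials remain without an event. With 20% failures, at least 200,000 or so trials always remain, and the amplification is at most about fivefold. Bins near the peak contain over ten thousand events, giving roughly 1% noise. Taking the highest noisy bin as the peak may shave around 1% off the width, and 10 μs bins add little error if the half-height crossings are interpolated. Neither effect is large enough to create an appreciable trend.

For a Gamma distribution of shape 2, the scale is 300/√2, or about 212 μs, and the full width at half maximum is about 2.45 times the scale. The plot should therefore be a flat line at about 520 μs from 1 to 100 vesicles, with scatter of several microseconds. Uncorrected widths would instead fall from that value at one vesicle towards roughly 330 μs at large N.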